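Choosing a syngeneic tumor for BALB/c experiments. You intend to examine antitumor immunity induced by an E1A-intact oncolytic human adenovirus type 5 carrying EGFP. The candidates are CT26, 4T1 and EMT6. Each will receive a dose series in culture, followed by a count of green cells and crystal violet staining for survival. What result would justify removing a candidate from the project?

Neither a lack of green cells nor an intact monolayer justifies removal. B16 melanoma fails both tests with the ZD55 backbone, even at 1,000 PFU per cell, while making E1A, increasing surface MHC I and CD80, and forming subcutaneous tumors that respond strongly to injection. Whether your candidates behave similarly has to be tested.

To look for overlooked viral expression, harvest cells 24 to 48 hours after that dose and blot for E1A. Run unexposed cells, a sample washed and collected straight after adding virus, and infected A375 cells alongside. Repeat if these controls fail. Newly made E1A shows entry without telling you how many cells were entered. A band in A375 alone means you should use another line for viral expression work, though a response in mice remains possible.

For the immune project, use a small efficacy pilot, although its merit relative to other selection methods is untested. Give immunocompetent mice with roughly 80 mm³ tumors five daily intratumoral injections of vehicle or 7.5 × 10^8 PFU in 50 μL. Retain each line whose tumors respond.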